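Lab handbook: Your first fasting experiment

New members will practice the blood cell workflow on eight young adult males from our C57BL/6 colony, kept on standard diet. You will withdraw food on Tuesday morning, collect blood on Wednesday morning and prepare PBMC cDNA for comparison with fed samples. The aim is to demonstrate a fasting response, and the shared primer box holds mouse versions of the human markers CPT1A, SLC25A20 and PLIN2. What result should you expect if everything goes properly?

1. Expect lower Plin2 and no clear increase in Cpt1a or Slc25a20. Holding these mice to the human pattern would make good work look unsuccessful.
2. Order primers for Srebf1a, Insig1 and Scd1, because their decline across the group confirms the response.
3. Run both panels on time-matched fed and fasted samples from the same animals. Results depend on the lab, so check before retiring either panel.
4. Use the original markers if they rise. If only the new panel responds as expected against stable reference genes, rely on it and keep your samples.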